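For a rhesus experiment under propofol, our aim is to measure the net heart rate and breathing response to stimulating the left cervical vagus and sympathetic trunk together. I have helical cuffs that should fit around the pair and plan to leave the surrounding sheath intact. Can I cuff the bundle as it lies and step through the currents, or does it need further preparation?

Yes, cuff the intact bundle.

Further dissection matters when someone wants to stimulate the vagus alone. In the left neck of rhesus macaques, the trunk usually runs with the vagus and in some animals merges with it, so a supposedly vagal cuff can take in both. Those experimenters need to separate the trunk first, opening the shared sheath if the nerves are merged.

Your stated target is both nerves. Moving the trunk out would remove part of what you want to measure, and opening the sheath would risk injuring fiber bundles for no benefit. Just confirm under the microscope that both lie within the coils.

Record breathing and heart rate before and during each train as you increase the current. Sympathetic activity speeds the heart and vagal output slows it, so they can mask each other, and a small net change is a legitimate result. Enclosing both appears able to raise heart rate, but the evidence is too thin to count on a rise. Go ahead with your placement and report the outcome as the response to combined stimulation.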